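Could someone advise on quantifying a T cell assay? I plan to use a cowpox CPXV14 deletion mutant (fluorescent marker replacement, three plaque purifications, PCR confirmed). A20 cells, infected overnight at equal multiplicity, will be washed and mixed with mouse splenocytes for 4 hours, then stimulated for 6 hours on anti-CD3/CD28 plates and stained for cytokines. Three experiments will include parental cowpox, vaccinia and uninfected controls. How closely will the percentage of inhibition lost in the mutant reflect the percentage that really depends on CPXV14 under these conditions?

I begin with the virus, since an accidental change elsewhere could be credited to CPXV14. PCR confirms only the intended locus, and plaque purification can fix a stray mutation. But poxvirus DNA replication is fairly accurate, and that mutation would have to hit one of the few genes affecting this assay, or appreciably impair infection. That is possible but unlikely. An independent isolate or revertant would confirm it.

Next I follow the inhibitor. Washing discards whatever was secreted overnight, but infected A20 cells keep producing protein during the ten hours with splenocytes. The wash applies equally to both viruses and is part of the conditions being measured. Unequal infection would matter more, although equal multiplicity should give similar infection unless the deletion affects growth, and viral antigen staining can check that.

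Finally, I follow the signal into the cytokine gate. Other viral inhibitors remain in both viruses and should appear as residual inhibition in the mutant. Overlap could hide some of what CPXV14 can do alone, but it wouldn't distort how much inhibition requires it here. Antibody stimulation also bypasses cowpox's interference with MHC class I presentation.

I therefore expect the percentage lost to reflect the CPXV14-dependent percentage closely, within assay variation. Within each experiment, I would calculate it from live cytokine-positive T cells as 100 × (mutant − parental)/(uninfected − parental). Responses of 10%, 34% and 40% for parental, mutant and uninfected cultures, for example, would mean that about 80% depends on CPXV14.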